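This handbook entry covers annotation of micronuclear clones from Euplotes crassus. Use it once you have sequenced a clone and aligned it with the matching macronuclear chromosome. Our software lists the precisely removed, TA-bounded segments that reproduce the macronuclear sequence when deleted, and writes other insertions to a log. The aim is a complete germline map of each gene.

The log may hide real IESs, because two nearly touching elements align as one insertion and fail the single-deletion check.

1. Inspect each logged junction for two macronuclear TAs, one or a few bases apart, since each excision leaves one.
2. Find those TAs and their spacer inside the germline segment to locate the split.
3. Accept two TA-bounded elements if both reach your minimum confident Euplotes length and removing them restores the macronuclear sequence exactly.
4. Check reads across all boundaries, because chance matches occur and this procedure lacks a benchmark.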